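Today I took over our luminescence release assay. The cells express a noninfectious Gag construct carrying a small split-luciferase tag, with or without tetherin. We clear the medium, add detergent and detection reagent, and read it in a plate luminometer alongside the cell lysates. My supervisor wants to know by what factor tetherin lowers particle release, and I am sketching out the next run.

Most people would start by dividing control light output by tetherin light output. But tagged protein glows whether or not it left the cell in a particle. If tetherin stops particles and lets free protein through, my tetherin wells could contain mainly soluble signal. Normalizing to lysates would not remove it.

For p24, a difference of five to eight times in medium can hide one of perhaps twenty to forty times in particles. Experience varies between labs, so I need to test our reporter before assuming anything similar.

I will keep some input, centrifuge equal volumes at 23,000 g for three hours, and read each fraction in matched buffer within the linear range. After volume correction, pellet and supernatant must total the input, or a lost pellet could pass for restriction.

Then I will compute f = pellet/input and multiply the original ratio by f(control)/f(tetherin), adjusting for cellular Gag. A blot of serially diluted control pellet will provide a cross-check. Similar f values would vindicate our quick assay. Meanwhile, I will label its ratios as probable lower bounds.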